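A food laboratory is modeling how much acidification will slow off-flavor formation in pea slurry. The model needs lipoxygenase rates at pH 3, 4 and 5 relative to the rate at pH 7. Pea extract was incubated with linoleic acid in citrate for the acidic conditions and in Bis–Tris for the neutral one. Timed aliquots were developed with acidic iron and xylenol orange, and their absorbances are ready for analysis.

Convert each time course with standards made in its own buffer at its own pH before fitting the model. The reason follows from how absorbance arises.

In condition i, within the linear range, Aᵢ = Bᵢ + kᵢcᵢ. Here Bᵢ is the no-enzyme control reading, cᵢ is the enzymatically formed hydroperoxide, and kᵢ is the color yield. The control-corrected signal therefore climbs at sᵢ = kᵢvᵢ, where vᵢ is the true rate. Dividing by the neutral condition gives

sᵢ/s₇ = (kᵢ/k₇)(vᵢ/v₇).

A common calibration assumes that kᵢ/k₇ equals one. Excess acid in the reagent does not ensure this. Color yield differs among buffers and tends to rise with pH within each, roughly doubling in Tris–HCl between pH 8 and 10. Since k multiplies every time point, neither blank subtraction nor averaging removes it, and the error passes into the predicted benefit of acidification.

The cause is unresolved, so k must be measured. Dilute known hydroperoxide into each reaction buffer, using the same batch and strength, and fit absorbance against concentration over each linear region. The model's input is then

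vᵢ/v₇ = (sᵢ/kᵢ)/(s₇/k₇).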